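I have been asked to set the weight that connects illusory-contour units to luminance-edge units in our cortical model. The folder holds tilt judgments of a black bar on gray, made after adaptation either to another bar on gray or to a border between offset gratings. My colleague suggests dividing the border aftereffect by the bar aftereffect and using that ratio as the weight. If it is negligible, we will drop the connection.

Before trusting that ratio, I need to ask what differs between its halves. In the numerator, a screenful of lines vanishes at test. In the denominator, the background stays put. Background changes weaken aftereffects even at constant mean luminance, so I could end up deleting a connection that exists. These files cannot separate the two explanations.

I need new sessions with the bar drawn over the same gratings, made continuous and moved half a line spacing. I will also request a version with jittered ends clear of the bar, plus gray and orthogonal segments as equally bright mismatches. Each needs its own unadapted baseline, with adaptation blocks counterbalanced.

Then I can fit P(clockwise) = 1/(1 + exp(−a(x − b))) over orientation x, take adapted minus baseline b, and compare backgrounds person by person. A drop in a would warn me that texture made the bar harder to judge.

The matched estimate should constrain the model, though I expect it to remain well under bar-to-bar. There is no established similarity measure to supply a correction factor, so the connection stays until we have those data.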